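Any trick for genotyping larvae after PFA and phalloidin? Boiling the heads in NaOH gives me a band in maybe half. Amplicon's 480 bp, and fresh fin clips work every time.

Your likeliest problem is that PFA crosslinking leaves too little amplifiable DNA for 480 bp. I'd switch to proteinase K and shorten the amplicon.

1. Rinse the heads well in PBS with Tween, then put each in 25 µl of 10 mM Tris pH 8, 50 mM KCl and 0.3% Tween-20, carrying over as little liquid as possible.
2. Add proteinase K to 0.5 to 1 mg/ml and digest at 55 °C overnight, checking that the tissue is submerged.
3. Heat at 95 °C for 10 minutes, spin, and use 1 to 2 µl in a 20 µl PCR with 38 to 40 cycles and a water control.
4. Redesign for 100 to 200 bp, keeping any diagnostic restriction site.

Try the short primers on your failed NaOH lysates first, both neat and diluted 1:10, alongside a fin clip. Rescue with the short product points to DNA damage, while rescue by dilution points to inhibitors. Also check that you neutralize with a tenth volume of 1 M Tris pH 8.

For future batches, fix for only two hours at room temperature or overnight at 4 °C, then wash into PBS. If it's still patchy, remove the heads under terminal anesthesia before fixing, lyse them fresh, and stain the trunks in a matching plate.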